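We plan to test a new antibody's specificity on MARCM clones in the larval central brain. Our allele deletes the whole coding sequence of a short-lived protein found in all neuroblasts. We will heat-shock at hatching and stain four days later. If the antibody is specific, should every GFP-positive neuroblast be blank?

The usual worry is a truncated protein that keeps the epitope, but your deletion excludes that. What remains is that one marker defines your negative control. Markers often take in unexpected cells, whose traits are then attributed to the intended ones. In mouse marrow cultures, for example, the standard dendritic cell markers also collect precursors, whose avid antigen uptake gets credited to dendritic cells. For you, green cells that retain the gene would stain, and you might discard a good antibody.

Expect some. Central brain neuroblasts can heritably silence tub-GAL80 without recombination, giving green lineages that are still heterozygous. Since the antibody can't vouch for itself, put a GAL4-independent marker distal to the FRT on the GAL80 arm. Count clones per lobe in unshocked siblings to gauge the background, and judge the antibody only in clones that have lost that marker.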